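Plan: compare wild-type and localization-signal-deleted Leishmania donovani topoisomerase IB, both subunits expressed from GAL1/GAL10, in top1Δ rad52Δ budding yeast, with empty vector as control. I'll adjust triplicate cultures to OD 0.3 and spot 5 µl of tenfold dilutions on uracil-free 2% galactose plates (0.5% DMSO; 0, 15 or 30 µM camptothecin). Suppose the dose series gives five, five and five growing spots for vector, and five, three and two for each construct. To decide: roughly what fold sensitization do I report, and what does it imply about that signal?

Each lost spot represents roughly a tenfold fall in plating efficiency, provided the loss is caused by the drug acting on the enzyme. Inducing a DNA-cleaving enzyme in cells unable to repair breaks by recombination could impair growth by itself. To explain this pattern, however, that toxicity would have to remove two or three spots without camptothecin. Both constructs give five on the drug-free galactose plate, as the vector does, so any such burden is too small to account for the result.

The medium and solvent could also contribute. Galactose is a poorer carbon source than glucose, uracil omission selects for the plasmid, and DMSO can affect membranes, but all three are constant across plates, and 0.5% DMSO is well tolerated. Acidic synthetic medium favors the active lactone of camptothecin. The vector's five spots at 30 µM exclude substantial killing independent of topoisomerase, while the graded response of the constructs shows that active drug reaches its target.

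The more relevant limit is that strong GAL expression could mask a partial import defect, since relatively few trapped complexes can kill a rad52Δ cell. The response has not bottomed out, and the constructs match at both doses, which argues against a drastic defect. A severalfold difference could still escape tenfold dilutions. Because the yeast nuclear envelope stays intact during mitosis, killing is good evidence that active enzyme enters the nucleus, perhaps through another signal or with its partner subunit.

The result to report is roughly 100-fold sensitization at 15 µM and 1,000-fold at 30 µM for both constructs, expressed as reduced plating efficiency relative to vector and no-drug controls. These are order-of-magnitude estimates, not shifts in IC50. The deleted signal is dispensable for forming an active, camptothecin-sensitive enzyme that reaches nuclear DNA in yeast under these conditions, although it may still contribute to import in Leishmania.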